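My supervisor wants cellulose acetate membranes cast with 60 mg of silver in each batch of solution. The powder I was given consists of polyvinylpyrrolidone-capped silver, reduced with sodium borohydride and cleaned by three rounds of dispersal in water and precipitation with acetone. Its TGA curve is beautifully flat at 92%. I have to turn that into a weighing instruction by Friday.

Dividing by 0.92 could underdose every batch. Acetone may have precipitated sodium borate in all three rounds, and that salt would still be in the pan after the polymer burned. The plateau only limits how much silver there can be.

My instruction will rest on a nitric acid digest of weighed powder, analysed for silver by plasma emission. The amount to weigh is 60 mg divided by that fraction.

Meanwhile, I will run copper-source diffraction over 5 to 90° 2θ and look for borate below 38°. Rietveld fractions for silver, S, and tincalconite, T, give a provisional content of 0.92 × S/(S + 0.69T), allowing for dehydration. Amorphous salt and silver's absorption make that approximate.

An assay below 92% will send me to boron and sodium analysis. If cleanup is needed, I will spin the particles down from pure water and reassay. Coagulating the membranes in water may wash borate out, whereas evaporation alone should retain it, but neither would restore silver I never added.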